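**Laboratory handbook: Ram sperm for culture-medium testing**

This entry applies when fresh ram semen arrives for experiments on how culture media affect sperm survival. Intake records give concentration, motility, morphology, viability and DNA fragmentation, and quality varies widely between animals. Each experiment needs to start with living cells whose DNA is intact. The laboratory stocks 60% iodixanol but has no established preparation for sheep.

Load the semen at a density that floats intact sperm and sinks damaged ones, between a heavier cushion and a lighter overlay. For stallions, this means 30% iodixanol (1.163 g/ml) between 40% and 20%. Those values rest on limited evidence and need recalibrating for rams.

1. Spin aliquots over single layers of 20–60%. Choose the lowest concentration at which passage levels off, because this makes an adequate cushion.
2. Test lighter layers, assaying viability and fragmentation above and below each, to find the separating density. This step matters most, because a cushion retains damaged sperm too, as 40% does in stallions.
3. Find a still lighter overlay that good sperm stay beneath, so that buoyant malformed cells can rise away.
4. Bring extended semen to the separating density and layer it between cushion and overlay, using 2 ml of each. Start with 1,000 × g for 20 minutes at room temperature.
5. Harvest the interface just beneath the overlay, where intact cells should gather. Repeat the intake measurements on every band to confirm this before testing any media.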